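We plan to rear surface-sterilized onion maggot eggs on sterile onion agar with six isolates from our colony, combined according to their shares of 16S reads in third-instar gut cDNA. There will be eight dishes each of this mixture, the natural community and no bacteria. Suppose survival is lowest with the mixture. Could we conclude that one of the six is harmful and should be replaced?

Your recipe measures the community in one unit and rebuilds it in another: molecules are surveyed, but cells are pipetted. That conversion holds only if every kind of cell carries about the same number of molecules. Otherwise, the richly stocked kinds look more numerous than they are, and get added in excess.

Your cDNA reflects ribosomal RNA, which varies per cell with taxon and growth state. The top isolate may therefore be oversupplied while its partners are nearly left out. You could end up discarding a useful symbiont for what it does in the wrong proportion.

In onion maggots, the same strains can support larvae in DNA-based ratios yet give worse survival than no bacteria in RNA-based ones. The reason for the harm is unknown, and other labs' results are mixed, so test this in your colony. Your supposed result would show only that the mixture is harmful as given.

Base the recipe on DNA instead. Extract it from replicate gut pools by bead beating, sequence V3–V4, and divide each member's mean abundance by the sum for all six. Bring the strains to equal viable density in nutrient-free buffer and combine those shares by volume. Compare survival and weight with both controls, and culture survivors' guts to see what established. If larvae still fare badly, reduce the dominant member before replacing anything.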